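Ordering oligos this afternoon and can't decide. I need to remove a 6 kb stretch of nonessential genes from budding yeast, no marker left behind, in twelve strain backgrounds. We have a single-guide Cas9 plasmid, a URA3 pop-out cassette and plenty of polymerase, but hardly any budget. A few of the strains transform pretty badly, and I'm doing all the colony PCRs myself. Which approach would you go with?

I'd use Cas9 with an oligo-derived donor, since one cheap design covers all twelve strains without a pop-out step.

1. Order two guides, to use separately, checking that their sites and your flanks are conserved across strains.
2. Extend two overlapping oligos into a donor joining 50 to 60 bp from each flank.
3. Transform about 500 ng of plasmid and 1 to 2 µg of donor by lithium acetate, testing an easy strain first.
4. Screen eight colonies per strain with three primers (two flanking, one internal), so each allele gives a different band.
5. Grow without selection and confirm plasmid loss.

For poor transformers, electroporate and amplify a donor with 500 bp arms from your first successful deletion. Keep URA3 pop-out for stubborn strains that are ura3 mutants.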